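An NMR spectroscopist would naturally expect two nearly identical labels to behave alike. On a carrier protein's mobile arm, however, the reference label ATSL can split signals that reduced MTSL leaves single, probably by docking onto the protein. The mass gives no warning.

A materials chemist might likewise expect two peptides to mix equally well whichever carries which dye. Yet swapping dyes can shift the apparent mixing, probably by altering each peptide's interactions differently. In neither case does repetition repair a substitution that only looked innocent.

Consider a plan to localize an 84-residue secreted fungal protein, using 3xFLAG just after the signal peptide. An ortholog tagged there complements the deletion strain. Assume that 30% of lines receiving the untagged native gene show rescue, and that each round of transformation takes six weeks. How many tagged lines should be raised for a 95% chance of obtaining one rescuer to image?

The calculation also contains a substitution: one labelled molecule is taken to predict another. Because a label's charge and bulk act on each surface differently, any damage will recur in every replicate. The orthologs here resemble the two peptides, and a correct band would reassure as falsely as the correct mass. The formula n = ln(0.05)/ln(1 − p), with p = 0.3, gives nine lines after rounding up, but only for a fully active fusion. Otherwise it overstates the chance of success, which may be zero.

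A tag accepted by one ortholog can inactivate its functional equivalent while leaving localization intact, through a mechanism still unknown. Therefore raise nine lines per construct, building a shorter tag and a second position in the same round. Scale up only after measuring rescue against wild type, mutant and untagged complement. Schedule for the possibility that none works by keeping the tagged ortholog as a reported surrogate, and reserve time to check its location against untagged native protein by fractionation and western blotting.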